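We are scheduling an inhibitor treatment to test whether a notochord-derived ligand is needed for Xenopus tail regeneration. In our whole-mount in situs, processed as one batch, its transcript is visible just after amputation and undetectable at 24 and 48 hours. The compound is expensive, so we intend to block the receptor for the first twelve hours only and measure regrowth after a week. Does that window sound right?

You could wrongly dismiss this ligand by withdrawing the drug while it is still being made. Your signal disappears just as wound epithelium seals the notochord against staining reagents, and batch processing cannot correct that.

First find conditions that work in the sealed 24- and 48-hour tails. Use proteinase K for 15 minutes, initially at 10 µg/mL and room temperature, then adjust concentration or temperature to spare the blastema and epithelium. Wash in PBS with 0.2% Tween for 10 minutes at a time. Let BM Purple with levamisole develop for close to 24 hours unless sense controls begin to darken. Newly amputated tails provide the positive control.

This recipe is supported only qualitatively, for a couple of weak transcripts, and cannot tell you when expression peaks. Check the time course by probing sections, with quantitative RT-PCR as a broader check on the whole stump.

If the transcript persists, cover both days with inhibitor and add separate early and late treatments to learn when signalling is required.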